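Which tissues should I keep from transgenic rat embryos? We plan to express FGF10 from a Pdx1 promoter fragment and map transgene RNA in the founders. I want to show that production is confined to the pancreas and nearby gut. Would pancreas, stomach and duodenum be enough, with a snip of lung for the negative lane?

In mouse embryos, the roughly 4.5 kb Pdx1 promoter driving FGF10 also acts in lung, deforming it in about half of founders, sometimes in a single lobe. That is reason to check your rats, and a snip could miss it.

Collect several founders before birth, early and late. Run transgene-specific RT-PCR on each lung lobe and each subdivision of other developmentally related organs. Count positive organs as exposed and localize the signal. Negatives at both ages mean only no detectable local production. Fill your negative lanes with nontransgenic littermate and no-RT samples.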